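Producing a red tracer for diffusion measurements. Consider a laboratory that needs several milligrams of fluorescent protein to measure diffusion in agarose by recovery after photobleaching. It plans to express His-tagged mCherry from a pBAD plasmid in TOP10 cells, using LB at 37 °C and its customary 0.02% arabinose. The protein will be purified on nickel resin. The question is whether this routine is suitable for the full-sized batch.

A fluorescent protein preparation gives signal only from chains that contain a chromophore, so the source of that chromophore determines what precautions are needed. Some proteins must acquire it as a separate molecule. When smURFP is strongly induced, for example, most of it can remain without biliverdin even though heme oxygenase is expressed with it. On the modest evidence available, tenfold weaker induction can load most of those chains, which justifies comparing two inducer levels before making smURFP in bulk.

The tracer here is mCherry, whose chromophore forms from residues within its own chain. Maturation requires folding, oxygen and time, but no biliverdin. There are no pigment sites to fill, and the ordinary procedure applies.

1. Grow an overnight starter with the appropriate antibiotic, and dilute it about a hundredfold into fresh selective LB. Leave ample headspace for aeration.

2. Shake at 37 °C until the optical density at 600 nm is about 0.5, then add arabinose to 0.02%.

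3. Continue shaking overnight, allowing the protein to accumulate and mature.

4. Harvest and lyse the cells, and clarify the lysate by centrifugation.

5. Bind the soluble protein to nickel resin, wash, and elute with imidazole. Exchange it into the buffer to be used in the agarose.

6. Check purity by SDS-PAGE, and estimate the concentration of mature protein from its absorbance near 587 nm. Store it protected from light.

Neither a biliverdin incubation nor an induction comparison aimed at pigment loading has any purpose in this preparation. The laboratory should grow the full batch at its customary arabinose concentration and proceed to the diffusion measurements.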